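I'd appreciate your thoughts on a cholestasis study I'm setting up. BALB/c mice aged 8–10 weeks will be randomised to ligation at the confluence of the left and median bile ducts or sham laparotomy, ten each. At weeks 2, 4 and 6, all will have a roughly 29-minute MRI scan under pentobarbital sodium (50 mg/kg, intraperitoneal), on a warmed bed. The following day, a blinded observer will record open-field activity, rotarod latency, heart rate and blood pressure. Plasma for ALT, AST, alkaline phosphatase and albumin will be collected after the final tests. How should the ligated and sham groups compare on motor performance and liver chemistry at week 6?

I start with what the ligature leaves working. It obstructs the left and median lobes, roughly two thirds of the liver, while the right and caudate lobes still drain and can enlarge. By week 6, I expect local fibrosis and atrophy with substantial compensation overall.

Then I ask what pentobarbital does besides keeping the mice still. It depends on hepatic clearance, so ligated mice might remain sedated longer. But its half-life in mice is roughly an hour, and even tripling that leaves under 1% after 24 hours. Next-day sedation would require much worse liver function than I expect. Barbiturates also induce liver enzymes, but three doses a fortnight apart should do little to these plasma markers, and the warmed bed limits hypothermia and the slower clearance it causes.

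The injection vehicle, often alkaline and containing propylene glycol and ethanol, can irritate the peritoneum, while rotarod exercise and restraint can release some muscle AST before bleeding. These effects should be small and shared by the shams, although I would not interpret an isolated AST rise as liver injury.

At week 6, I therefore expect open-field activity and rotarod latency to be close to sham values, with any deficit mild. ALT, AST and alkaline phosphatase should be modestly raised or back near sham levels after their early peak, and albumin should be preserved. The anaesthetic schedule should not distort that comparison. Near-normal blood results would not mean the ligation failed, which the MRI and lobe-specific histology can establish.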